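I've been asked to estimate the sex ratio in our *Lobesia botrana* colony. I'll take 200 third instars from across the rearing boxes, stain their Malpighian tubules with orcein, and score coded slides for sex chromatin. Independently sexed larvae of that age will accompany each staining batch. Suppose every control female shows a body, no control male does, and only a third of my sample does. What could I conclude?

Weak stain is the obvious objection, but it would have affected the control females too.

I would, though, be calling animals male because something is missing. That goes wrong whenever development hides a marker in individuals that ought to show it. This very species offers an example: the female's W body is tiny or absent in fifth-instar nuclei and fragmented in adults, so well-stained late larvae can give a false excess of males.

That disappearance, whatever its mechanism, belongs to the large, highly polyploid nuclei of older larvae. Mine won't have developed those yet. Third instars have oval nuclei of lower ploidy in which the body is clear, as my controls would confirm.

I could therefore conclude that the colony is male-biased at this age. I'll read many nuclei per larva as usual, recording a consistent body as female and its absence as male.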